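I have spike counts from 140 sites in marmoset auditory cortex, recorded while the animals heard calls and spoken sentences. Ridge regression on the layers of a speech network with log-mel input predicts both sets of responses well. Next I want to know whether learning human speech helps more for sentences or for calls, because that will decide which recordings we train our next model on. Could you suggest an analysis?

A common control shuffles the trained weights, but this can destroy stimulus information that an untrained network preserves. The loss gets credited to learning, and it may differ between calls and sentences, distorting your comparison.

Instead, instantiate the architecture with default initialization and several seeds, keeping fixed preprocessing but loading no trained weights or normalization statistics. Check that early layers roughly match the same regression, with identical lags, on the log-mel input. If they fall far short, look for saturated or silent units. Then compare trained minus re-initialized scores between the two sound classes.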